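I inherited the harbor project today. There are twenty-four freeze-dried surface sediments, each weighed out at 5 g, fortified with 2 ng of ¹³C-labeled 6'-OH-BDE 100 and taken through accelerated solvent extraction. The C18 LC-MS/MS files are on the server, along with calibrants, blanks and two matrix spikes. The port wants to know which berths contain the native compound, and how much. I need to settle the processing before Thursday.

Above all, I must add two peak areas in each channel before dividing native by label, in calibrants and blanks too. Both forms partly become an unidentified, slightly earlier OH-pentaBDE, and our extraction encourages that. If I integrate only the expected peak, I lose signal and might call a contaminated berth clean.

Sediment shifts retention, so I'll find the pair in every injection's labeled trace, accepting only coeluting native peaks with the confirmation transition. I'll flag product-only detections. Equal response is unproven, so I'll check accuracy against the spikes.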